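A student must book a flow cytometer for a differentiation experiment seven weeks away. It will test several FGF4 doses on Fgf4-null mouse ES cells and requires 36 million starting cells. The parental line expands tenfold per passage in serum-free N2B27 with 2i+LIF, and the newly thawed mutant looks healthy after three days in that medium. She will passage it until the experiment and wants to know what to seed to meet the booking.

**1. Can she base the booking on parental growth?**

She cannot rely on it. Fgf4-null cells can become severely slow during prolonged serum-free culture in 2i+LIF, although MEK is already inhibited. Three healthy days do not exclude a later decline. The evidence is one laboratory's practical experience, so she should plot cumulative doublings to see how her own line behaves.

**2. What does most to protect the date?**

She should move the mutant now to fibronectin and 2i+LIF containing 10% fetal bovine serum. She should withdraw serum at least one day before the experiment, because its signals could obscure the dose response. Recombinant FGF4 cannot be assumed to replace serum during maintenance under MEK inhibition.

**3. How many cells should she seed two passages ahead?**

She needs at least 36 million divided by F², where F is the mutant's recent ratio of harvested to seeded cells. Serum may not restore parental growth. If F were six, she would need one million, whereas the parental figure would suggest only 360,000.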